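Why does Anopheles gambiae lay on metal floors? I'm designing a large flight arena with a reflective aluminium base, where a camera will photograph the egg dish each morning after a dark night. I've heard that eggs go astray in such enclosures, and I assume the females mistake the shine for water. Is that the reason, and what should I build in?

They do often lay on such floors when the dish is unlit, and your camera would miss those eggs. Attraction to the metal is possible, but the better bet is that light gathers laying at a dish and darkness lets it spread.

Clean the base and inspect it after each of two dark nights. If eggs are plentiful there, alternate dark nights with nights of continuous dim light on the dish, cleaning between them, to learn how much it helps. Build the lamp in if it increases the dish's fraction of all eggs.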